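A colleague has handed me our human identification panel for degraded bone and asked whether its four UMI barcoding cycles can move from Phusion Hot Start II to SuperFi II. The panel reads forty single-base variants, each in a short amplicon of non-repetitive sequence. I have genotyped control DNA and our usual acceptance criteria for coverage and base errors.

These amplicons contain no tandem repeats. With an STR panel, I would remeasure stutter before accepting this swap, because it can roughly double slippage products and consensus would preserve that gap. Here there is no run of repeat units on which a strand could realign, so that ranking does not apply.

Our relevant errors are substitutions, for which fidelity is a sensible guide. SuperFi II is therefore a reasonable replacement. I will run the routine control, confirm coverage, genotypes and base error rates, and approve the change if they pass.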